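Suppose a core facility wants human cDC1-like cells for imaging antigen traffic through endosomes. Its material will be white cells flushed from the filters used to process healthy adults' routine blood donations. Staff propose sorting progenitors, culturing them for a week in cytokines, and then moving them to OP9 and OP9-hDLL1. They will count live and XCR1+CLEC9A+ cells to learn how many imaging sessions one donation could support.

**Question 1. What limits the proposed yield, and which change matters most?**

These are non-mobilized adult progenitors, which fail to expand when kept for a week in cytokines without feeders. Putting them directly on feeders with an adjusted cocktail produces more live cells. Whether that is due to the earlier contact or to the cocktail remains an open question. The major improvement comes from using human bone marrow mesenchymal stromal cells (MSCs) where parental OP9 would go. Live yield is then roughly ten times higher, and cells with cDC1 markers make up more of it.

**Question 2. How should the staff run the revised culture?**

They should irradiate the MSCs (16 Gy) and OP9-hDLL1 (30 Gy), then plate a 3:1 mixture at 3,000 cells per well in round-bottom 96-well plates. The medium is IMDM supplemented with 10% fetal calf serum and 50 μM β-mercaptoethanol. Twenty-four hours later, they add 1,000 sorted CD34+c-KIT+ cells to each well. The cytokines are FLT3L at 100 ng/mL, SCF, TPO and GM-CSF each at 5 ng/mL, IL-7 at 1 ng/mL and M-CSF at 0.5 ng/mL. Half the medium is renewed, cytokines included, every six to seven days until harvest on days 14 to 21. Expansion is about a hundredfold at two weeks, but the population is mixed, so the cells to be imaged must be identified by their markers.

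**Question 3. Should the facility adopt this immediately?**

It should test it first, since findings vary among labs and the gain isn't assured with every MSC lot. Cells from each of two or three donors should go into the proposed protocol, directly onto OP9/OP9-hDLL1, and directly onto MSC/OP9-hDLL1. Both direct cultures need the same cytokines, all feeder mixtures should be 3:1, and parental OP9 gets 30 Gy. Staff then count live and XCR1+CLEC9A+ cells per seeded progenitor after 14 days on feeders. They should adopt MSCs if the advantage is unmistakable, and otherwise retain the least laborious option that supports the imaging schedule.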